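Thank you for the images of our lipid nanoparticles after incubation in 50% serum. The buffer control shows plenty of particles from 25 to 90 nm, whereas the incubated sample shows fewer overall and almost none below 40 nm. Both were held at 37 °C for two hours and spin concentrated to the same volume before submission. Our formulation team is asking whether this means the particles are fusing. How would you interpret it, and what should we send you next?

These images don't establish fusion. My best bet is that serum protein is hiding the small particles. Even a 100 kDa spin filter retains much of the protein, despite washing. Each image superimposes everything in the ice, so this granular background hides the smallest particles first and skews sizes upward.

Next I would suspect losses on the filter or different partitioning into the ice, since protein changes how grids wet and blot. Fusion or lipid transfer to lipoproteins remains possible. Fusion should produce larger particles, though subtly, since two 30 nm spheres make one of only 38 nm.

Please send these samples, all with the same nanoparticle input:

- Nanoparticles in buffer will provide the reference.
- Nanoparticles added to cold serum and processed immediately will reveal masking and handling losses.
- Nanoparticles incubated in serum for two hours will show changes over time.
- Serum alone will identify native lipoproteins, which overlap your size range.

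Run each through a size exclusion column such as Sepharose CL-4B, pooling broadly enough to retain 25 nm particles, and concentrate only afterwards. A standard 35 nm vesicle column protocol could deplete your smallest particles, so check that they survive cleanup in the buffer reference. Send about 30 µL, unfrozen, with some untreated time zero mixture, and measure RNA or labelled lipid recovery.

If small particles are missing at time zero but return after cleanup, they were masked. If they disappear only after incubation, the change is probably real. A FRET lipid mixing assay would then help, although lipid exchange also gives a signal.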